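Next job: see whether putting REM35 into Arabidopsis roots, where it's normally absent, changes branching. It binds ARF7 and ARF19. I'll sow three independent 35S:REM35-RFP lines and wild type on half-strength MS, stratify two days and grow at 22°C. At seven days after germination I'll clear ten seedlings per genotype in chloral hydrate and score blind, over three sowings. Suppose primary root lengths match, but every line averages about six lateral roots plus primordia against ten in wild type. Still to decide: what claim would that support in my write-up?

A drop from ten to six is about 40%, and seeing it in three independent lines makes an insertion-site effect very unlikely. Slower general growth could reduce the count, but it would need to be substantial, and your primary root lengths match. Because you count primordia in cleared roots, delayed emergence alone wouldn't explain it either.

The other question is whether a large amount of any tagged REM protein would do the same. That is possible, and it limits claims about specificity, but you asked whether putting REM35 into roots changes branching. The answer holds even if its relatives share the effect. RFP itself is unlikely to cause a drop this large, and normal root elongation argues against general toxicity.

You can write that ectopic expression of REM35-RFP reduces lateral root formation, lowering the number and density of lateral roots plus primordia by about 40% at seven days without changing primary root length. Describe this as consistent with REM35 interfering with ARF7 and ARF19, which promote lateral root initiation. The counts don't establish that mechanism or a normal role for REM35 in roots, but they support the gain-of-function claim as your experiment stands.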